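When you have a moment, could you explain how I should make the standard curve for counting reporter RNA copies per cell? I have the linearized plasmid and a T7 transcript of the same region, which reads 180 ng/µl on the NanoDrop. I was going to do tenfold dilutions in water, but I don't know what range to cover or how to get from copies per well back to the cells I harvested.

Use the T7 transcript for the curve, because it goes through reverse transcription like your samples, and cover 10^8 down to 10 copies per reaction in tenfold steps. The plasmid is useful for checking PCR efficiency, but it misses RT losses.

First, DNase-treat and column-purify the transcript, check for a single band on a denaturing gel, and remeasure it by Qubit if possible, since leftover nucleotides inflate NanoDrop readings. Copies per µl equal the concentration in ng/µl multiplied by 6.02 × 10^14, divided by the molecular weight, which is roughly 321 times the length in nucleotides. For a 1,000 nt transcript, 180 ng/µl is about 3.4 × 10^11 copies/µl.

Dilute in low-bind tubes with about 20 ng/µl yeast tRNA, because dilute RNA in plain water sticks to plastic. Freeze single-use aliquots at 10^10 copies/µl at −80°C and make the series fresh, transferring 10 µl into 90 µl. Reverse transcribe each dilution separately, with reporter-free cellular RNA matching your sample input, say 100 ng. Run triplicate wells with no-template and no-RT controls, and DNase-treat the samples thoroughly, especially if they were transfected with plasmid. Aim for 90 to 110% efficiency and an R² of at least 0.99, dropping the lowest point if it is erratic.

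Plot Cq against log copies put into the RT. If standards and samples are diluted and loaded identically, the fraction of cDNA in each well cancels out. Copies per cell are then copies per RT, multiplied by total RNA recovered over RNA used in the RT, divided by cells harvested. For example, 10^6 copies in 100 ng, from 10 µg extracted from a million cells, gives 100 copies per cell.

To correct for extraction losses, spike a known amount of unrelated RNA into the lysate and divide by the fraction recovered. For transient transfections, also divide by the fraction of positive cells if you want copies per expressing cell.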